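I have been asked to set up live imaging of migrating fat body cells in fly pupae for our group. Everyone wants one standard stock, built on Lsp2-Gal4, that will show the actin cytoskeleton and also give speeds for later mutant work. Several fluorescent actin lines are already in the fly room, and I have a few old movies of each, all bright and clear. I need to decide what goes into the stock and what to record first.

My instinct is to take the prettiest line, or whichever has been used here before, but neither tells me whether the cells move normally. I could spot trouble with Utrophin-GFP, since its slowing comes with heavy bundles and a dense, persistent mesh. GMA-GFP would slip past me, because it disturbs speed without those signs, for reasons unknown. So LifeAct-GFP goes into the stock. Of the three, it alone has no significant effect on speed in this setting.

That falls short of proving it harmless, and our future phenotypes might be only 15%. I need a readout that works without an actin label, so I will make nuclear mCherry flies with and without LifeAct-GFP. About 20 pupae each should do for a start, filmed on the widefield for three hours from 16 hours after puparium formation, with region and interval fixed. From corrected tracks of 90 minutes or longer, I will compute distance travelled over time and average by pupa. Reporter mean over control mean, minus one, gives the bias. I want its confidence interval acceptably near zero, plus normal confocal dynamics, before sharing the stock.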